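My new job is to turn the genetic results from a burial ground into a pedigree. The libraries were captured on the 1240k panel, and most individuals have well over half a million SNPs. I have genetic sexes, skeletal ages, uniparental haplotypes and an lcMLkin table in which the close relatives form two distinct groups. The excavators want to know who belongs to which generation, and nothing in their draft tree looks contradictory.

Before assigning any generations, I need to see how each first-degree pair's sharing runs along the chromosomes. A parent and child can land in lcMLkin's sibling group despite good coverage, and a wrong tree need not contradict itself. The cause is unsettled, although genotype errors can imitate unshared DNA.

My first view will be windowed pseudo-haploid mismatch. With unrelated pairs averaging b, both relationships average 0.75b, but only siblings have long stretches at b and 0.5b. I will begin at 1 Mb and enlarge the windows until sqrt(p(1−p)/n), for rate p and n SNPs, is well under 0.25b. Secure pairs of similar coverage will show me what noise looks like.

My second view, for pairs both above roughly 500,000 SNPs, will be ancIBD after individual GLIMPSE imputation. Counting and summing segments beyond 12 cM should separate nearly complete sharing in a few pieces, meaning parent and child, from the more fragmented three quarters of siblings.

Two concordant views outrank the cluster label. Discordant or sparse evidence leaves the pair as first-degree relatives of unknown type.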